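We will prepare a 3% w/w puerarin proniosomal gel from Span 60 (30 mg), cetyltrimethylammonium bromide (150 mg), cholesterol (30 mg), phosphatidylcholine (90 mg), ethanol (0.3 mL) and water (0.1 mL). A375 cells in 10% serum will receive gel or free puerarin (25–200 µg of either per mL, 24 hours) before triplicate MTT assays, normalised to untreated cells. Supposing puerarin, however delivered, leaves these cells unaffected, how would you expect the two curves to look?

Start with what a microgram of your gel contains. The solids total 300 mg, the ethanol adds about 240 mg and the water 100 mg, and roughly 20 mg of puerarin brings the batch to 660 mg. Cetyltrimethylammonium bromide (CTAB) is therefore about 23% of the gel, and more if ethanol evaporates. Dosing 25 to 200 µg of gel per mL delivers roughly 6 to 46 µg/mL CTAB, or 16 to 125 µM, alongside only 0.75 to 6 µg/mL puerarin.

CTAB is a cationic detergent that damages membranes and mitochondria, and it typically kills cultured cells over 24 hours at roughly a few to a few tens of micromolar. Your lowest dose is already in that range. Could serum and vesicles hold enough of it out of action? They would need to cut the effective exposure more than tenfold at the top dose. Ten percent serum supplies roughly 40 µM albumin, which will offer some protection at the low end. However, CTAB outnumbers the other three amphiphiles combined by about 1.5 to 1 in moles, can exchange out of the aggregates, and makes the aggregates themselves cationic and membrane-active. Full protection is unlikely.

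Ethanol, by comparison, reaches only about 0.01% by volume, far too little to matter.

I would expect free puerarin to stay flat near 100%, while the gel curve falls steeply, probably already clearly reduced at 25 µg/mL and close to background by 100 to 200 µg/mL. It would look like greatly enhanced drug potency even though puerarin contributed nothing, and normalising to untreated cells cannot reveal that. Run a puerarin-free gel at matched carrier concentrations, which under your supposition should overlay the loaded gel's curve. Compare the formulations at equal puerarin doses, and reduce or replace the CTAB if you want room to detect a delivery benefit.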